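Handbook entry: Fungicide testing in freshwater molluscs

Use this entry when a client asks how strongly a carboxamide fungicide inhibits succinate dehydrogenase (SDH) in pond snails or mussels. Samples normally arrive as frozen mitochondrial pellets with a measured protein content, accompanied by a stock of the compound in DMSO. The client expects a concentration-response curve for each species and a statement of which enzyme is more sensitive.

1. Prepare 20 mM phosphate, pH 7.5, with 0.1 mM EDTA, 10 mM succinate, 0.5 mM cyanide and 3 µM rotenone. Leave out quinone, because the decylubiquinone used in routine dye assays competes with carboxamides and understates their potency. Omit antimycin too, since this reaction needs complex III.

2. Load similar uninhibited SDH activity from every thawed sample. IC50 varies with activity, for which protein content is an unreliable guide.

3. Preincubate in the mixture to activate SDH, then with fungicide. Cover nanomolar to high micromolar levels where soluble, because species vary widely. Keep DMSO constant, as it slows respiratory enzymes.

4. Add 40 µM oxidized cytochrome c and record the rise at 550 nm. Subtract a 20 mM malonate blank to remove background reduction, then fit IC50 to rates expressed relative to vehicle.

5. Run the series again with 20 mM glycerol-3-phosphate replacing succinate. This route uses native quinone and complex III without SDH, so a much higher IC50, usually over tenfold, assigns the effect to SDH.

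6. If that control is inhibited, assay glycerol-3-phosphate dehydrogenase and complex III separately to locate the effect. When the IC50s are close, report that both SDH and complex III may contribute.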